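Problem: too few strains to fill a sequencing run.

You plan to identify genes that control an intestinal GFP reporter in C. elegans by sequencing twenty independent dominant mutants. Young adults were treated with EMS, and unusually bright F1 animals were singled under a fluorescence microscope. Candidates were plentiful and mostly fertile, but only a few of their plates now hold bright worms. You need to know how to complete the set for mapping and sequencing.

Repeat the mutagenesis on L2 larvae before booking the run. EMS damage can take several divisions to become a mutation. With adult parents, that often happens inside the F1 embryo, so the intestine can be mutant while the germline is normal. Expect most such candidates to be dead ends, however many you pick. In young larvae, mutations have time to become fixed in the parental germline.

1. Hatch bleached eggs without food overnight. Feed for 16–24 hours at 20°C, then apply EMS. A pale vulval crescent marks L4 and means you waited too long.
2. Split the parents among many plates, search the whole brood, and single several bright animals from each positive plate.
3. Advance only candidates with bright F2, including any from your first round. Sequence one line per parental plate to avoid paying twice for one mutation. Large sibling groups are uncommon.
4. Size further rounds from independent heritable lines per treated parent.

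Mosaicism is the likely explanation rather than a proven one. Confirm the remedy by checking that the share of fertile candidates that transmit rises.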